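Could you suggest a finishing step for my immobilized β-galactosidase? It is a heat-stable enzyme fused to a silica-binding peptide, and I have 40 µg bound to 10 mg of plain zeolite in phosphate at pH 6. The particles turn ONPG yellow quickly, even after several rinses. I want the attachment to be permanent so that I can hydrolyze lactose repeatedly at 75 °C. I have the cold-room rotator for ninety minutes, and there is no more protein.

With one preparation, use 10% glutaraldehyde. Resuspend the pellet in 80 µL of 25% stock plus 120 µL of buffer, rotate for your ninety minutes at 4 °C, and wash thoroughly. A cautious 0.5% links too few proteins together under these conditions, and roughly half your activity could remain free to detach.

This dose has only narrow support, so verify it. Treat a sample with 1 M betaine, pH 6, three times for five minutes at room temperature. Unlike rinsing, this displaces the peptide. You want inactive eluates and active particles.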